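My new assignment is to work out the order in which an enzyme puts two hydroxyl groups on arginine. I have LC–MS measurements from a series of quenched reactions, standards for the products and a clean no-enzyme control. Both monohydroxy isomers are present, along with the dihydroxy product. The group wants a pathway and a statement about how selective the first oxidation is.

My instinct is to put everything with one hydroxyl upstream of the compound with two. But dihydroxyarginine can revert by itself, so either isomer could lie downstream. The clean control cannot settle this, as it never held any dihydroxyarginine.

What I chiefly need is to watch real product mixtures change without protein. I'll analyze new supernatants promptly, separating the isomer signals by MS/MS, then repeat after hours, a day and a week on the bench. An internal standard will cover evaporation and drift. An isomer that climbs while the dihydroxy concentration, D, drops has a chemical source.

To size that source, I'll assume first-order loss, fit D(t) = D₀exp(−kt), and take f as isomer gained per D lost. Roughly f·k·∫D dt then arises during incubation and handling, though quenching may change the rate. Much more than that would suggest an additional route.

Evidence for this behavior is limited, and breakdown wouldn't exclude direct formation. I'll also feed each isomer to the enzyme and check which products appear earliest.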